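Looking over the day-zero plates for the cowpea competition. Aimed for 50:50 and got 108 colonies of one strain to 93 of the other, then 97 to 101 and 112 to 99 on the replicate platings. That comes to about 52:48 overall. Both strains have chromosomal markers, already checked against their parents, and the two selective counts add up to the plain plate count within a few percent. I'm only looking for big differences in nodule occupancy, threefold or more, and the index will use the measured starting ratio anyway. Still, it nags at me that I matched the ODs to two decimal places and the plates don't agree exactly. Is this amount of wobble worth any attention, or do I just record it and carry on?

Just record it and carry on. Counts of around 100 vary by about 10 from sampling alone, and your totals of 317 and 293 give 52% with a 95% interval of roughly 48 to 56%. That is entirely consistent with 50:50.

Matching ODs to two decimal places can't make the plates agree exactly. OD measures light scattering, so strains can differ slightly in viable cells at the same reading, and each aliquot catches a slightly different number of cells anyway.

Use the pooled ratio of 1.08 as the input for your index. Its uncertainty is small beside a threefold difference in occupancy, and your marker and plain plate checks already cover the things that could have mattered.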